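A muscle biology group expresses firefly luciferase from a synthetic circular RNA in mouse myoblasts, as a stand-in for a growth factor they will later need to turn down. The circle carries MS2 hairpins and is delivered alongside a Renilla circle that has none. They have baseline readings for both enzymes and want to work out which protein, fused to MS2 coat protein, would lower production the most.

Firefly light is proportional to delivery, multiplied by the fraction of circle surviving, multiplied by translation per circle. Renilla shares the delivery term, so their ratio cancels it. Dividing by a neutral fusion cancels the baseline:

Remaining output = (firefly/Renilla with effector) / (firefly/Renilla with Flag fused to coat protein).

This leaves relative survival multiplied by relative translation. Neither term requires the tethered protein to attack an RNA end, since it might recruit other machinery. That mechanism is unproven, but it shows why excluding cap and tail factors is unsound. Indeed, inactive CNOT7 still represses, whereas the decapping enzyme DCP2 appears not to.

Measured activity must therefore decide. Start with CNOT7 and DCP1A, which can leave 0.1 or less. The circle-decay factor YTHDF2 leaves roughly 0.6, albeit on plasmid-derived circles.

Transfect capped, tailed effector mRNA and the two RNase R-treated, gel-checked circles at 6:1:1, and read at 48 hours. The calculation requires steady raw Renilla, and repression should depend on the hairpins. Light cannot separate survival from translation, so add junction-spanning RT-qPCR. These expectations rest on limited work in human cells and need confirming in myoblasts.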